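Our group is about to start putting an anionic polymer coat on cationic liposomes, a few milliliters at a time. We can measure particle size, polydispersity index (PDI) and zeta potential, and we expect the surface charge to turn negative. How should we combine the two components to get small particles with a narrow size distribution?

Your readings will reflect both the polymer settling on each liposome and any clustering during mixing. A coated cluster and a coated single liposome both read as negative, so zeta potential confirms the coat while size and PDI tell you its quality.

The setting to get right is addition speed. Rapid addition gives smaller, more uniform particles, although how much you gain is uncertain. Comparing rates between 5 and 50 µL/s hides this, because they all behave similarly.

Measure the bare liposomes first. Then add them, at 5 mM lipid and 250 µL/s, to an equal volume of excess polymer at 1000 rpm, and stir for 30 minutes. For persistent aggregation, dilute the liposomes, then test polymer levels above and below your first. Too little causes clumps, but more isn't always an improvement.

This is established for Eudragit S100 on DPPC, cholesterol and stearylamine liposomes containing glycocholate. With other materials, compare triplicates from one batch at 10 µL/s, at 250 µL/s and by quick injection. Make 4 seconds per milliliter your default.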